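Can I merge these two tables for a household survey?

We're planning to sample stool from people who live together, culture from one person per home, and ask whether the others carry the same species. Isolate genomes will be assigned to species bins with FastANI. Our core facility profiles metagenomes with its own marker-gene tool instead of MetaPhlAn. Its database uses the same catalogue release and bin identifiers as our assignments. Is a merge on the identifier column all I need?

First find out what the facility's tool calls your isolates. Shared identifiers don't guarantee that two classifiers agree. A marker profiler can consistently put genomes from one human gut bin under another, so a merge can make carriers look negative or attach the wrong abundances. The evidence is thin and comes from one MetaPhlAn4 database, but the risk is worth checking with any marker tool.

Draw random genomes from every bin and simulate reads, for instance with ART (`-ss HS25`). Three to five genomes per bin at tenfold coverage is an unvalidated starting point. Include every genome FastANI couldn't place. Have the facility profile each separately with the survey's software version, database and settings.

Leave matching labels alone. If all sampled members return the same alternative, rename the bin, remembering that you could have missed a dissenting minority. For mixed results, try profiling all members, checking contamination and deciding individually. Unplaced genomes take the tool's label, or are dropped if it gives none.

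The downstream gain is unproven, but the computing cost is modest. Merge on the identifiers that the tool reports.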